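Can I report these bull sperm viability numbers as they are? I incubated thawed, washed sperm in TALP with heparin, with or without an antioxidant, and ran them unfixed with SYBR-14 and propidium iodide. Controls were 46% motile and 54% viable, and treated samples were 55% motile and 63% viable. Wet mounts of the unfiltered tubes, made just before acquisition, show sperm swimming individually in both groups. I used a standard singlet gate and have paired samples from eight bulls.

Yes. Keep your gate, calculate treated minus control viability for each bull, and report the mean difference with its confidence interval, alongside motility.

The thing to consider with a capacitating medium is head-to-head agglutination. When it happens, the motile cells join clumps while dead ones tend to remain free, so a singlet gate selects damaged sperm. Viability then reads too low, often well below motility, and total acrosome reaction reads too high. The remedy in that case is to label with a fixable viability dye, fix, and disperse the clumps before running the sample.

Your wet mounts settle the matter, though. The sperm were swimming individually in both groups, in unfiltered tubes, right before acquisition. There was no clumped live population for the gate to remove. Your numbers agree with that: viable minus motile is plus eight points in each group, which makes sense because some intact sperm don't swim.

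Live staining suits these samples, and you have no reason to repeat them with fixation.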